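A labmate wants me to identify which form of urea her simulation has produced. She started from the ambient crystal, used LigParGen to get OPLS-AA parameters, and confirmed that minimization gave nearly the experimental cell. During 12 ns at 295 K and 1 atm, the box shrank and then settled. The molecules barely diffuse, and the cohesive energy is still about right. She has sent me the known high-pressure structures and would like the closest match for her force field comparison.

Normally I would match the final density and box dimensions to known polymorphs, but that assumes there is still a crystal to identify. Shrinkage and arrested diffusion also describe a dense amorphous solid, which is the expected fate of LigParGen urea. Neither her energy nor her minimized cell distinguishes these outcomes.

I will therefore look for repeating positions and orientations in the late frames. If they repeat, polymorph matching makes sense. If they are scrambled, with neither translation nor rotation, I will call the product amorphous.

Her comparison also needs separate entries for LigParGen and tabulated OPLS-AA. The server derives much stronger charges for urea than the atom-type tables supply, making it effectively another force field. I will put the charges side by side and rerun her starting crystal with the tabulated set, using about five cells along each edge, independent axis scaling, and her full 12 ns.

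That control should keep its packing. If it does, I can blame the generated parameters, though pinning the failure on charges would require changing them alone.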